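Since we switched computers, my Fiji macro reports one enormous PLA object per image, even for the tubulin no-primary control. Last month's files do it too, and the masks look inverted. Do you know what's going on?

My best bet is that the Black background setting differs on the new computer. It's stored in your local preferences and affects how masks are made and interpreted, so the same macro can end up measuring the background as one giant particle. Since old files and the negative control do it too, your staining is very unlikely to be at fault.

I'd check these in order:

1. Fix the binary setting. Tick Black background under Process > Binary > Options and rerun an image. To make it permanent, put setOption("BlackBackground", true); at the top of the macro. If the macro has an Invert step that compensated for the old setting, remove it.

2. Check the threshold direction. Bright dots need the dark background option, as in setAutoThreshold("Otsu dark"), keeping whichever method you used before. With fixed thresholds, the range should run from your cutoff to the image maximum.

3. Look for an inverting lookup table, which is flagged in the line above the image. Untick Use inverting lookup table under Edit > Options > Appearance. If the macro converts to 8-bit, also check Scale when converting under Edit > Options > Conversions, since that changes what a fixed threshold means.

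To tell them apart, put waitForUser; just before Convert to Mask. If the red threshold overlay covers the background, the threshold is wrong. If it covers only the dots, the trouble comes later. Hover over the finished mask, where dots should read 255 and background 0, whichever color they appear. Adding setThreshold(255, 255); just before Analyze Particles then makes the selection explicit.

If it still fails, copy the old Fiji folder and its IJ_Prefs.txt across, if you have them, to match both version and settings.

Finally, confirm that a few of last month's images give their original counts, and rerun everything analyzed since the switch. A maximum particle size is useful, but add it afterward, because it would only hide this problem.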